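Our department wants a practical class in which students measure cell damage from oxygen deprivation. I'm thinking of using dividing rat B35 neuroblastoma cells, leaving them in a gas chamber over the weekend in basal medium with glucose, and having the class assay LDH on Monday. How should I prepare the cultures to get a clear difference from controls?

Hypoxic LDH release can depend heavily on serum: without it, human SK-N-SH neuroblastoma cells can stay nearly undamaged for three days. Reports vary by laboratory, so treat this as a risk to check in B35.

Plan on 10% serum, and rehearse with equally seeded cultures in both media, inside and outside the chamber. Sample on days one, two and three, giving each condition a medium-only blank and a total-lysis reference. Give the class whichever medium produces the larger clear rise over its oxygenated control.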